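When does a quiet measurement conceal a lively response? People watching their own hand and a rubber one being brushed can feel that they own both, and feel touch on both. A wrong-sided rubber hand weakens ownership but largely spares touch, so averaging the ratings mutes the effect.

In the inner ear, neighbouring sensory cells can respond vigorously to a tone, but so far out of step that an electrode summing their currents registers little. In each case, combining unlike responses hides a strong one.

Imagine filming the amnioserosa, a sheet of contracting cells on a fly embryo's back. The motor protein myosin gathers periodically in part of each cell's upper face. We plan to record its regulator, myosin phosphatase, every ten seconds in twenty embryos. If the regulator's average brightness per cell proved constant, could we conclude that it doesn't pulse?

That average also merges unlike parts. Idle areas would dilute a pulse, as the touch ratings dilute ownership, and areas losing protein would offset it, like the opposing currents. Constant brightness would establish only that the total changes little.

In the fly's follicle cells, the phosphatase does gather rhythmically at myosin patches beneath just such a steady total. Whether the amnioserosa behaves alike needs checking. Choose a small region by myosin alone, let it follow the pulse if the pulse travels, and compare its phosphatase trace with the whole-cell mean. A rhythm confined to the region suggests redistribution, provided that an inert fluorescent protein measured there doesn't pulse too.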